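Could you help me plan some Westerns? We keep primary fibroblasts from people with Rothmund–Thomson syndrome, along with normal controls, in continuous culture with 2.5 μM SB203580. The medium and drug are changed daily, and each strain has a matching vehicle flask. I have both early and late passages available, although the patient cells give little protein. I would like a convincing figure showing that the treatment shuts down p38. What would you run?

Build the figure around total MK2. The familiar choice, phospho-HSP27 (Ser82), lies a step further from p38, at a site that other kinases can also phosphorylate. It can drop in your controls yet remain undiminished in properly inhibited patient cells. Skip phospho-p38 too, because SB203580 blocks the enzyme's activity and that band may even rise.

1. Harvest vehicle and drug flasks of every strain at an early passage, while the cells are cycling. Senescence can push p38 activation in either direction.
2. Prepare a reference lysate from cells given 30 μM anisomycin for 45 minutes. It will show where activated MK2 runs.
3. Load each pair in adjacent lanes, resolve 45–50 kDa well, and probe for total MK2. Choose a loading control well away from this region.
4. Find the doublet in each vehicle lane. The slower band is MK2 that p38 has phosphorylated and activated. Without a doublet, that pair is inconclusive. To exclude an isoform, check that phosphatase treatment of an aliquot removes the upper band.
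5. Read the drug lane, which decides the matter. **Inhibition has succeeded if the upper band is gone and the lower band remains.** You may report upper/(upper + lower) intensity, but no cutoff has been validated. If the shift persists, check the drug and dosing.
6. Use any spare lysate for phosphorylated and total HSP27. Trust that readout in future only for strains in which it follows MK2 on your daily schedule.

If MK2 loses its shift while phospho-HSP27 holds steady, the likely explanation is that p38 is inhibited and HSP27 is being phosphorylated independently of MK2. Do not add more drug to chase that signal.

The evidence for this behavior is qualitative and comes from few strains. Its mechanism is unknown, so describe what your own strains do without attributing it to RECQL4 deficiency.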